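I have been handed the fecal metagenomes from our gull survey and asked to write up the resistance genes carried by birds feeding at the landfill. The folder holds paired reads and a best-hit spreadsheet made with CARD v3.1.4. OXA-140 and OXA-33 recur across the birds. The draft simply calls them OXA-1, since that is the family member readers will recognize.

Before accepting that name, I need to know what those references actually are. In this release, both are shortened duplicates of OXA-4, identical to it along their entire lengths. My candidate is therefore a single gene, OXA-4, even if its own row is nearly empty. A search that keeps one hit can hand tied reads to either fragment. OXA-1's familiarity tells me nothing about these birds.

I will align the whole family first, checking lengths as well as identity, and merge the contained entries. Then I will repeat the search with ties retained to see what fraction of reads is ambiguous.

The name must rest on a complete gene. I will assemble each bird's reads, predict genes, and inspect runner-up matches, since a partial reference can also score 100% identity. Mapping reads back should expose any minority allele at the distinguishing positions.

If assembly fails, my wording will be "an OXA-1 family gene, probably OXA-4, detected through the partial entries OXA-33 and OXA-140."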